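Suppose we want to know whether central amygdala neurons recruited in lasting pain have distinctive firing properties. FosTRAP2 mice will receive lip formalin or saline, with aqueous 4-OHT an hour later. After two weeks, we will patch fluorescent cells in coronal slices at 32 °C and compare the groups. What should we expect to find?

Notice that the comparison animals also undergo something eventful. A control that partly reproduces a treatment makes the two look alike, much as a calm video, used as the control in dissociation experiments, itself induces some detachment.

Here the eventful part is being handled and injected, which activates central amygdala neurons. Early 4-OHT is likely to tag them in both groups, so many patched cells may come from the same population. Expect any distinctive properties to be blurred, and perhaps wrongly declared absent.

Time the drug for contrast with the sham instead of for peak Fos. Saline labeling remains raised at two hours but approaches baseline at five, while formalin labeling endures. Start at five hours, and before recording, confirm that saline counts resemble those from 4-OHT alone and formalin counts exceed them.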